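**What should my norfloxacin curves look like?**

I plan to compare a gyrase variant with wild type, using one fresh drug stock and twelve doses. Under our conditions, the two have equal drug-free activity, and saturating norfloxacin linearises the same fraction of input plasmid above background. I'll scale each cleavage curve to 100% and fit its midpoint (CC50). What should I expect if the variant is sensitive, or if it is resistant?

**Best answer**

Degraded drug is the common worry, but you are giving both enzymes the same fresh stock.

Your scaling does resemble a known trap, in which a reference changes unnoticed. In ratiometric calcium imaging, for instance, two signals fading unequally mimic a change in calcium. With gyrase, the trap needs different cleavage maxima. A variant whose net plateau has collapsed can be resistant despite a normal catalytic IC50 and a lower CC50.

Your net plateaus are equal, so both curves are divided by the same number, and only potency remains in question. Fit them as planned. Expect a sensitive variant's curve to overlap wild type's or lie to its left. A clearly higher CC50 across replicates, with the curve shifted right, would support biochemical resistance.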